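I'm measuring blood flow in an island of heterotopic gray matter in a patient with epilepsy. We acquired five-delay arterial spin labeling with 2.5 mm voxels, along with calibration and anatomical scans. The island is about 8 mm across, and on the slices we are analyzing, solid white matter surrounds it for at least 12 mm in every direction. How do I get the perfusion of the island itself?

Use the ordinary gray and white matter partial volume regression. That model overestimates perfusion when its kernels take in cerebrospinal fluid, as happens at the cortical surface or choroid plexus, because label in the fluid gets counted as gray matter. Your 5×5 kernel reaches only about 9 mm from its center at the corners, so it stays within the surrounding white matter. A fluid column would have nothing to estimate and could destabilize the fit.

First, check that the segmentation calls the island gray matter, since automated tools can mislabel tissue in unusual locations. Register the fractions to the perfusion images.

Next, fit the Buxton model with an arterial component and remove that component. For kernels centered on the island, regress each delay's difference signal on the gray and white fractions by least squares. This matters because a simple regional average would mix in the weaker white matter signal.

Finally, fit the kinetic model to the five gray coefficients at each voxel, calibrate, and average the flow over the island.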